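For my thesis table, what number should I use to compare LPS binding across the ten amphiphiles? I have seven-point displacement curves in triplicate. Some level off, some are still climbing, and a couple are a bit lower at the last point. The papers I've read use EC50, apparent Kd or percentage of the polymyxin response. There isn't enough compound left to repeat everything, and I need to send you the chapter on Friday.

Use the percentage of the polymyxin response at one shared molar concentration. You can get that for all ten from your existing data, without extrapolating or repeating anything.

Choose the highest concentration tested for every compound that comes before any downturn, ideally where all are still rising, provided it still separates them. Subtract the LPS-plus-dye baseline, divide by the similarly corrected polymyxin maximum from the same plate, and multiply by 100. Give the mean and standard deviation, stating whether the triplicates were wells or independent experiments. Check the ranking at the next concentration down too, and describe compounds that swap places as similar.

Add an EC50 column, with confidence intervals, only for curves with a clear plateau. Mark those still climbing as "plateau not reached". Leave out apparent Kd, which needs the probe's affinity and a binding model that these curves can't support.

If a last point dips within the replicate scatter, treat it as part of the plateau. If the drop is larger, keep it in the figure, flag it as possible aggregation or probe quenching, and state that you excluded it from any fit. Surfactant-like amines may form mixed micelles with LPS that quench the dye again, so that peak needn't be saturation and shouldn't be used for an EC50.

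Title the column "Probe displacement at X µM (% of polymyxin B maximum)", since it measures displacement rather than affinity itself. With all ten curves in an accompanying figure, that's enough for Friday.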